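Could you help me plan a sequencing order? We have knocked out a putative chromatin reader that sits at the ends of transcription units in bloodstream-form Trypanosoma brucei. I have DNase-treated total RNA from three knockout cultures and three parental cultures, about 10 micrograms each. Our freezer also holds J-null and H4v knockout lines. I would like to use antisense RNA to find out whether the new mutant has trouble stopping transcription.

Split every RNA sample and order two stranded libraries from it, one oligo(dT)-selected and one rRNA-depleted and random-primed.

Depletion sounds comprehensive, but it brings along roughly 10–100 times more baseline antisense. That probably explains why it misses the local peaks that follow J loss. Poly(A) selection reveals those peaks but barely registers the unit-wide rise that follows H4v loss. Your knockout could resemble either.

1. Grow both freezer lines in triplicate. The J-null is your poly(A) positive control, and the H4v knockout is your depletion control.
2. Count the strands separately along each chromosome in 5 kb windows, stepping by 1 kb. Assign antisense from each unit's direction.
3. Scale to reads per million mapped reads and divide knockout by parent within each preparation. Scaling to total antisense would erase a uniform rise.
4. Confirm steady sense coverage, then score peaks near termination sites separately from whole-unit increases.

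Label each finding with its RNA fraction. Any increase could also reflect processing or stability, so measure nascent RNA before calling it readthrough.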